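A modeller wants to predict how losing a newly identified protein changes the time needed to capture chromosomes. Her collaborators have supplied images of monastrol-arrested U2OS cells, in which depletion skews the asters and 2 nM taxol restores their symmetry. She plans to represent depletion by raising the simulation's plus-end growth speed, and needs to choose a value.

Nothing supplied measures a speed. Removing an assembly inhibitor can disturb dynamics and skew asters, but so can removing a promoter, and taxol may correct either. Since opposite causes can yield one image, the image cannot determine the parameter's sign.

Direction must therefore come from assays in which those causes diverge, namely spindle regrowth after chilling and polymerisation with purified protein. These combine nucleation, elongation and stability, so the speed itself requires mitotic EB3 tracking.

Reports of this ambiguity are sparse and inconsistent. She should check these cells, simulating both signs meanwhile.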